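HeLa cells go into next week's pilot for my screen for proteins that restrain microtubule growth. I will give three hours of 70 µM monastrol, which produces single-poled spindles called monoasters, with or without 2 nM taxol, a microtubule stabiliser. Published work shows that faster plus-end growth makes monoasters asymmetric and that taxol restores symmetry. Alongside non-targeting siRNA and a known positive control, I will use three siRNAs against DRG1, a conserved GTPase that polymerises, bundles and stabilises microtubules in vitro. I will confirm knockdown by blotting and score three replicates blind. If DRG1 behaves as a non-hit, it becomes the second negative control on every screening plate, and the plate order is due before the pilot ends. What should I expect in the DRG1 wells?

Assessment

It is tempting to reason that DRG1 promotes polymerisation, so removing it should slow growth and leave monoasters symmetric. But making more polymer in a tube is different from speeding individual plus ends in a cell. Taxol shows this within your own assay, since it also polymerises, bundles and stabilises microtubules, yet at low doses it damps their dynamics and corrects the asymmetry caused by fast growth.

If DRG1 acts similarly, depleting it would release a brake. There is also a mass balance argument. Less stabilised polymer leaves more free tubulin, and plus-end growth rises with free tubulin concentration, so the remaining microtubules could grow faster. Both routes point towards asymmetry. DRG1 could instead be redundant, or act indirectly through its role in translation, but its behaviour in vitro gives you no assurance of a silent knockdown.

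Off-target effects and scoring bias worry me much less, because agreement among three siRNAs and blind scoring of three replicates address them. Poor depletion could imitate a non-hit, but your blot will reveal that. Nor should 2 nM taxol conceal the phenotype, since you have matched wells without it and a positive control to show that the assay responds.

That leaves the timing of the order. If DRG1 is a hit and sits on every plate as a negative control, it will raise your baseline and widen the apparent spread of the negatives. Your hit threshold would then rise, and you could lose the moderate growth restrainers that the screen is meant to find.

Expect DRG1 knockdown to give more asymmetric monoasters than non-targeting siRNA, with taxol bringing them back towards control levels. I consider that more likely than a non-hit, perhaps two chances in three, although results differ between labs on whether depleting an assembly promoter does this, and I cannot predict the size of the effect. Keep DRG1 in the pilot as a candidate hit, and order the plates with a second, independent non-targeting siRNA in that control position, so the deadline no longer depends on this result.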